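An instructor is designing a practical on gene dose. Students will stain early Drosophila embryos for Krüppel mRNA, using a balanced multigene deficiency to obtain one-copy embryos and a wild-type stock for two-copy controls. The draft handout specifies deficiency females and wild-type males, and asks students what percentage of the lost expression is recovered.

**What could mislead the class?**
For snail, deficiency mothers give ratios about 0.25 above deficiency fathers, probably owing to maternal genotype. Krüppel might behave similarly.

**How should students check?**
They should also cross deficiency males to control-stock females and stain all groups together, matching stages. Each direction yields R, the one-copy mean over the control mean. Percentage recovery is 100 × (2R − 1).

**Which answer should they submit?**
Either serves if the two agree. Otherwise, they should submit both and tentatively favor the paternal result, where the mothers match.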